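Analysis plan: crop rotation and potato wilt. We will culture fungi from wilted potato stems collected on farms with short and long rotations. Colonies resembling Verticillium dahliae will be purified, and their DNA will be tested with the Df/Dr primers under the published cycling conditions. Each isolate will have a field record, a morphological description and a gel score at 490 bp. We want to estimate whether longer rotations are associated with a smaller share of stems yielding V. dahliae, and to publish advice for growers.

We will confirm isolate names by ITS sequencing and placement in a reference tree before counting any stem as positive. Pure-culture DNA of Gibellulopsis nigrescens can give the same 490 bp Df/Dr band, so plausible morphology and a positive PCR can agree on the wrong name. Such errors would inflate our counts and could distort the rotation comparison. The problem is known from one laboratory, its cause is unknown, and it may not occur with our reagents.

**Screen validation.** We will test fresh DNA from two or three authenticated G. nigrescens isolates, at our highest routine template amount and tenfold diluted, beside V. dahliae, extraction blanks and no-template controls. Unexpected bands will be sequenced. A V. dahliae sequence would suggest contamination and prompt decontamination, repurification and re-extraction. A Gibellulopsis sequence would show cross-priming, for which we would first try higher stringency. Every subsequent screen will carry a G. nigrescens control.

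**Sequencing.** We will amplify ITS with ITS1/ITS4 in 20 µL containing 0.5 µM of each primer, 2 mM MgCl₂ and 5 µL of template diluted 1:49. Products will be Sanger-sequenced, with funds reserved for repeating occasional unusable reads.

**Assignment.** Reads will be aligned with trusted references, trimmed to equal length and placed in a tree rooted on G. nigrescens NR_149327, which separates the genera. We will not copy top BLAST hits, because they can label V. dahliae as V. longisporum.

**Rotation comparison.** For each field, we will divide the number of stems yielding confirmed V. dahliae by the number cultured, then compare rotations with fields as replicates. Unresolved isolates will be reported separately.

If only V. dahliae amplifies during validation, we will keep Df/Dr as our screen. Because these names will support published advice, every isolate counted as V. dahliae will be sequenced whichever way validation turns out.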